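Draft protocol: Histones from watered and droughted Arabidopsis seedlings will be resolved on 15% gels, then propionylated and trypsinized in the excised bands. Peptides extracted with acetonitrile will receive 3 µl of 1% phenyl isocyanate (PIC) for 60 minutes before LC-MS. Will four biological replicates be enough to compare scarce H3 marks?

Comments: The replicate number depends on a labeling dose borrowed from a cleaner preparation. Such doses can fall short when other material accompanies the analyte, and replication cannot recover signal lost in every sample.

Here an in-solution recipe meets gel-extracted histone peptides, which it under-labels, possibly because carryover consumes PIC. I suspect that plant histones will behave likewise, so scarce marks could seem absent from both groups. Don't assume that extra time alone will help enough.

1. Bring peptides from a spare band to 9 µl, and add 1 µl of 1 M triethylammonium bicarbonate (pH 8.5).
2. In a fume hood, add 3 µl of fresh 5% (v/v) PIC in acetonitrile.
3. Incubate for 90 minutes at 37 °C.
4. Search with PIC as a variable modification. Little unlabeled signal should remain.
5. If so, choose the replicate number from a pilot labeled this way.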